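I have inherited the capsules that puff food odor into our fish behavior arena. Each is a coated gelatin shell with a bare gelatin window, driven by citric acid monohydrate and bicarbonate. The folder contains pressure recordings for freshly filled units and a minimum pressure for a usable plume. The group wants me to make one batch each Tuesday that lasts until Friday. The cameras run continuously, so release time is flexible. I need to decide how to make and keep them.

Ordinarily I would dry every ingredient, but here that would weaken the puff. The coating admits very little tank water, which makes the acid's crystal water part of what gets the reaction going. Without it, pressure creeps up while the soaked window presumably loses strength, and the two meet at a lower value. I might keep only about two-fifths of the pressure.

So the moisture I should remove is in the room air. I will blend undried acid with 1.2 times its mass of bicarbonate at 15–19% relative humidity, then fill, glue and pouch the capsules in that atmosphere. The heat-sealed foil can live in a drawer, with no drying sachet or chilling to embrittle the shells.

Friday's units will probably be slower, which we can tolerate. If fixed timing ever forces me to dry the acid, I will need to shield the window while gas accumulates.

I can't be sure this carries over to aquarium water. I will record five units on Tuesday and five on Friday, and check both sets against the plume minimum.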